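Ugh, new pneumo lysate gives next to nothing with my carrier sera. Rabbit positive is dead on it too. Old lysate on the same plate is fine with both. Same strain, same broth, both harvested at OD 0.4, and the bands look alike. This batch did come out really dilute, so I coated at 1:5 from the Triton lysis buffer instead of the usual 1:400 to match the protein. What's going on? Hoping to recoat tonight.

It's almost certainly the Triton. At 1:5 you're coating with 80 times more detergent than usual, and it competes with protein for the plastic. If your lysis buffer is 1%, that's 0.2% in the well instead of 0.0025%, which would explain normal bands but no signal, even with the rabbit serum.

For tonight, use the old lysate for any samples that matter, if you have enough. Otherwise, put the new batch through a detergent removal spin column, or mix it with washed Bio-Beads SM-2 (roughly 200 mg per mL for 1% Triton) for two hours at 4°C. Recheck protein by BCA and coat overnight as usual. Don't rely on dialysis or a spin concentrator, since both retain Triton micelles.

If you have neither, precipitate with four volumes of cold acetone for an hour at −20°C, spin at 15,000 g for ten minutes, dry briefly and resuspend in coating buffer. You may lose some proteins and conformational epitopes, so compare a few carrier sera against the old batch.

To confirm, coat strips of old lysate with and without Triton added to match the 1:5 coat. The spiked strip should die. Add a dilution series of untreated new lysate too, as signal may improve on dilution.

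Next time, lyse the pellet in a much smaller volume, or bead-beat in PBS without detergent.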